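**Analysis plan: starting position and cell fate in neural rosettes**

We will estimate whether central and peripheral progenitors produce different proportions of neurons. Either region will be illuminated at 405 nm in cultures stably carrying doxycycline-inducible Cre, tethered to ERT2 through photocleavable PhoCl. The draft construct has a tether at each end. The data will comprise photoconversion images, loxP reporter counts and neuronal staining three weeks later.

Fate estimates require labels created by light, and the draft construct may photoconvert without recombining. We will therefore substitute full-length, N-terminally free Cre-PhoCl-ERT2-ERT2, which loses both anchors in one cleavage. A low, 24-hour doxycycline pulse, washed out just before illumination, will limit leak.

Because this design has limited validation, we will first measure reporter switching at day six. We will choose the dose that maximises (doubly treated − untreated)/(doxycycline-only − untreated) while labelling enough progenitors. Only then will we compare neuronal fractions, reporting unlit controls alongside them, since background labels blur regional differences.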